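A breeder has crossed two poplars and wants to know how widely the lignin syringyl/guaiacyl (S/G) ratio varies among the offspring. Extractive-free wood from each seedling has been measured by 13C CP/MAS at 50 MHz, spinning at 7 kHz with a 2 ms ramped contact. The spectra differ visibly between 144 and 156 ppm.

Each S unit contributes two carbons near 153 ppm. Each G unit also contributes two, near 148.5 and 146.5 ppm. Under these conditions both cross-polarize about equally, so area counts units on a common scale.

The observed intensity is therefore

I(x) = a·p(x; 153) + b·p(x; 148.5) + c·p(x; 146.5) + neighboring signals,

where each p is a pseudo-Voigt line of unit area. The carbon counts cancel, giving S/G = a/(b + c).

Siblings contain the same units in different amounts, so their lines should differ only in amplitude. Hence, refine positions (within about 0.1 ppm), widths and shapes on one representative spectrum, lock them, and solve only for amplitudes in every seedling.

Subtracting softwood scaled at 148 ppm assumes that it reproduces the G terms alone. Its extra shoulder near 153 ppm probably removes part of a as well. The ranking roughly survives, but ratios fall by about half and the family appears too uniform.

These assumptions may fail, and laboratories' findings differ, so examine residuals and obtain HSQC ratios for seedlings at both extremes.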